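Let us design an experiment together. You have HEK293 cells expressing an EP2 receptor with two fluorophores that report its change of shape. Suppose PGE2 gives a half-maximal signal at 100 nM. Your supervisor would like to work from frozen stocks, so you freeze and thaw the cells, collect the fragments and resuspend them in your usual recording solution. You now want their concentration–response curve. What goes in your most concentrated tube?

Many of you will say three micromolar, reasoning that a direct sensor in the same solution must give the same EC50. That assumes affinity survives breaking the cell. With prostanoid receptors it often falls, and nobody yet knows why.

So here is the number to remember: in membranes, plan for an EC50 ten to thirty times higher. Ours would land between one and three micromolar. Your strongest tube might get you just halfway up the curve!

Instead, start at thirty nanomolar and climb in half-log steps to a hundred micromolar, if solubility allows. That makes eight tubes. Why so high? With a Hill slope of one, the fractional response is concentration divided by the sum of concentration and EC50. After a thirtyfold shift, that is 100 over 103, or 97 percent. And if nothing shifts, you have still bracketed the midpoint.

You need that insurance, because reports from different labs are mixed. Test unbroken cells beside your fragments, make sure both saturate before you normalize, and work out your own ratio.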